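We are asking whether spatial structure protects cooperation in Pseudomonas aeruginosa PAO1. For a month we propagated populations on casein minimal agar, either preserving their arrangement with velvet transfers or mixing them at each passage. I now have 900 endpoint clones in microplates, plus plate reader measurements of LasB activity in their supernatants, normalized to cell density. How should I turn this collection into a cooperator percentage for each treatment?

Most people would set an activity cutoff against the ancestor and confirm the high scorers on milk agar. Both readings track LasB, so they share a blind spot. Feeding on casein also requires PaAP, a secreted aminopeptidase, and rpoS mutants can exploit it while retaining LasB. They can approach a quarter of a population, enough to create or conceal your treatment effect. Screen for them using N-acetyl-L-glutamate (NAG) as the sole nitrogen source.

First, revive all the clones with wild-type, lasR and rpoS references. Pin fresh colonies onto ammonium-free M9 agar containing 0.5% NAG and 0.5% sodium pyruvate (24 hours), M9 agar whose sole carbon source is 0.1% adenosine (48 hours), and quarter-strength LB agar containing 4% skim milk (18 hours). Incubate at 37°C and score faint growth as failure.

Next, sort them. A halo without NAG growth suggests an rpoS-type cheater, whatever the adenosine result. Growth on NAG with both other tests negative suggests a lasR-type cheater, and three failures suggest a double deficiency. Pool these as cheaters. Three passes make a provisional cooperator. List clones that fail only adenosine separately as intermediates, and redo any remaining combinations.

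Then challenge those labels, including the cooperators. Partial mutants can slip through plates, so inoculate borderline clones and several passers into NAG broth at OD600 0.05. After 18 hours, expect around 1.3 from wild type and less than 0.1 from nulls, allowing for your reader's path length. Sequence rpoS, lasR and psdR in a subset of each class. Measure their 24-hour casein growth as m = ln(final CFU/initial CFU)/time, both alone and as marked 1:99 minorities with a cooperator. Match psdR backgrounds, since that gene affects peptide uptake independently of cheating. A cheater does poorly alone yet has m(clone)/m(cooperator) above 1 in mixture.

Finally, compare cooperator percentages using populations as replicates. Evidence for this screen is narrow, so validate clones from both of your treatments.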